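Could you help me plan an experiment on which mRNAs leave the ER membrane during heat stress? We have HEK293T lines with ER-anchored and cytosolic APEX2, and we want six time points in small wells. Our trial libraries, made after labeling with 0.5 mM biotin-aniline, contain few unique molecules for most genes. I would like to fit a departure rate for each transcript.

Counts in these libraries depend on how much RNA was tagged, and 0.5 mM probe limits that amount. Deeper sequencing cannot supply the missing molecules, so your fitted rates would remain noisy. Label both lines with 5 mM biotin-aniline for 30 minutes, then 1 mM peroxide for 10 seconds. Expect better recovery with little probe toxicity. Avoid 5 mM biotin-phenol, whose off-target capture could obscure departures. Evidence is narrow, so first confirm by RT-qPCR, including in heated cells, that secretory mRNA recovery increases while its ratio to nuclear RNA recovery holds. Then collect the time course.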